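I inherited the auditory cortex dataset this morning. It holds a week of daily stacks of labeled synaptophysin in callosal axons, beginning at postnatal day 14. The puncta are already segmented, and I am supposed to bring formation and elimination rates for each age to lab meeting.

Puncta this young, even big ones, move, split and merge within minutes. If I match across days, relocations become losses plus gains despite any size filter, probably most often in the youngest mice. I cannot tell how large that excess is. I'll therefore count the same volume with fixed settings, take D = count/volume, and present 100 × (D₂ − D₁)/D₁ as net change. To follow individual puncta and check their travel, I'll request movies at each age, with stacks every 30 seconds for up to 30 minutes.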